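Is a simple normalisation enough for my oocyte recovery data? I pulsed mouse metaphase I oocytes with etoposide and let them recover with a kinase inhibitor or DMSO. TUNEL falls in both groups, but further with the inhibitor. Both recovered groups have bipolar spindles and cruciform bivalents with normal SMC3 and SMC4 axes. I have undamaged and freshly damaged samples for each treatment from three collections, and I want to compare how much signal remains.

A falling TUNEL signal comes from either fewer breaks or poorer labelling. Poorer labelling is the worry when damaged oocytes recover without microtubules and their bivalents become disorganised. Yours retain their spindles and chromosome structure after damage and recovery in the inhibitor, which is exactly where that problem would show.

So yes, go ahead. Calculate (recovered − undamaged)/(freshly damaged − undamaged) for each treatment in each collection, and report the paired difference with a confidence interval. You can read a smaller fraction in the usual way, as evidence of fewer remaining breaks.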